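Cell staining is meant to tell you which of your small antibody fragments recognise the outside of a receptor. Yet some fragments, selected against purified receptor, stain cells only when a particular drug is bound, possibly because they grip drug and receptor together. Leave the drug out, and you discard good binders.

Now take a cell biologist who pulls down a membrane protein to see whether it catches a partner on the next cell. Some proteins manage this only when their own cell carries the partner too. Give each cell just one of the two, and the test fails however often you repeat it.

Both experiments contain the two things supposed to bind, and omit a third that supports them.

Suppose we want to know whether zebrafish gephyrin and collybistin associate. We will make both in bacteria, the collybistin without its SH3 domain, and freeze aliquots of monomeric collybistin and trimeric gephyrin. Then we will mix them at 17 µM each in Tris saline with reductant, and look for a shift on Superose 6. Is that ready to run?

Here again a pair must bind unassisted, and a pair that normally gets help will look weaker than it is. Membrane lipid corresponds to the missing drug, and further gephyrin molecules to the missing copy in the same cell. We risk announcing that the fish proteins don't associate.

For fish that is only a suspicion, but in the familiar mammalian system, SH3 removal doesn't let isolated trimers form a complex that lasts through the column, probably because their E domains dimerize poorly. Unlike our parallels, it has two alternative remedies. Either higher gephyrin oligomers or brain lipids give an assembly apparently above 5 MDa, and the combination gives most.

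So amend the plan. Keep any gephyrin eluting near 1.2 MDa, and try both pools with and without 17 µM brain lipid in dodecyl maltoside micelles. Use 0.01% detergent in those runs, with matching single-protein controls. If the fish proteins need this help, they should move into the void together when you supply it.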